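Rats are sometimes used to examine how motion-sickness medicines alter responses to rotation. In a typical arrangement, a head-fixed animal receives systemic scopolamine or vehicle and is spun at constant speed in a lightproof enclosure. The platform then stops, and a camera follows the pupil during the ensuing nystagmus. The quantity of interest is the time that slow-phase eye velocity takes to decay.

Prepare the eye by acting on both iris muscles. Pilocarpine alone may leave the pupil too wide to track, because scopolamine blocks its receptors on the sphincter. Add brimonidine 0.2%/timolol 0.5% drops, whose brimonidine reduces adrenergic drive to the dilator. Apply both preparations at all sessions, including vehicle and baseline, so that eye treatment cannot masquerade as a drug effect. Support is limited to experience in mice. For rats, establish the smallest effective dose by measuring pupils in darkness under scopolamine, watching for sedation, cooling and a slowed heart.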